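A challenge that has been around for a while often does less than a new one. Show people a sad film before each round of choices, and they keep reporting sadness, but its influence on their choices shrinks. We don't know why.

Or keep young female fruit flies in cold, short days. Yolk becomes rare after about three weeks, then comes back without any warming, probably as dormancy loosens. These cases share a pattern, though not necessarily a mechanism.

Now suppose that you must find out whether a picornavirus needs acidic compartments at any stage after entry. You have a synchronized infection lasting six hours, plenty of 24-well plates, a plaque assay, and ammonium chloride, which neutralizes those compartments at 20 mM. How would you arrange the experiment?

It's tempting to leave the drug on throughout. But then rapid viral growth becomes your last round of choices, or your second month of cold, and you may underestimate its sensitivity. With at least one picornavirus, you would get a normal final yield and wrongly consider the question closed. Give the same dose for the first time during exponential growth, and titer falls sharply. The reason is unsettled.

So give each stage its own fresh challenge. Measure the growth curve, then start separate wells after adsorption, before the rise, halfway up, at the top and on the plateau. Match the medium changes and harvest together. You may call acidification dispensable only if all those additions fail and you have verified neutralization.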